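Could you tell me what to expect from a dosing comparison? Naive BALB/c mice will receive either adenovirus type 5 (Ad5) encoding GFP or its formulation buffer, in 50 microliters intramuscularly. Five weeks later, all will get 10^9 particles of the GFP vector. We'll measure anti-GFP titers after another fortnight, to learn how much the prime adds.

Whenever controls are pretreated, I ask whether that could change their response to the treatment everyone shares, because the baseline would then move. With Ad5, the concern is immunity to the vector. Mice given empty particles first usually respond poorly to a later encoded antigen, making a prime look too valuable. Not every lab sees this, so people using that control should measure its effect.

Your controls start with buffer, which raises no such immunity. They will give a true single-dose response, exactly the baseline your question needs.

The primed mice will probably have higher titers, though the gain could be modest. Go ahead, subtract the controls' mean log titer from theirs, and read that as the prime's total benefit.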